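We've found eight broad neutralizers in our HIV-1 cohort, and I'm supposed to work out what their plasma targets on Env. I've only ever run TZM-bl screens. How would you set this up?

I'd start with mutant pseudoviruses, since they use your existing assay.

1. Choose four tier 2 strains each plasma neutralizes well, ideally across subtypes with ID50s above 200.
2. Test parents beside N160K and K169E (V2 apex), N332A and N301A/N332A (V3 glycan, where antibodies can use neighboring glycans), and N276A and N279A (CD4 binding site). Threefold losses across backgrounds are convincing.
3. Screen for MPER antibodies with an HIV-2/HIV-1 MPER chimera, confirming by peptide depletion.
4. Adsorb unresolved plasmas with gp120, its D368R mutant and blank beads. Depletion by wild type alone indicates the CD4 binding site, while no depletion suggests trying trimer and interface mutants. V3 glycan activity can also survive adsorption. How often is uncertain, so check your adsorption results against the knockouts, trusting consistent knockout effects.

Include murine leukemia virus and known monoclonals, since mutations can alter overall sensitivity. If you have data on roughly 20 or more strains, computational neutralization fingerprinting can prioritize mutants and flag mixed specificities.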